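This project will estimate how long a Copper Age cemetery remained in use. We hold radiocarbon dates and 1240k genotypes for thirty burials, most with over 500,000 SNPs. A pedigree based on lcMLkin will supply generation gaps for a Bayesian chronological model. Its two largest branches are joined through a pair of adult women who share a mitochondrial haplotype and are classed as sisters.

Generations are usually read from clusters in k0, the genome fraction lacking shared descent, but overestimation can make a well-covered mother and daughter appear to be sisters. That would shift a whole branch by one generation.

Before modelling dates, we will therefore test all first-degree links with ancIBD segments over 12 cM and windowed mismatch rates. Near-total sharing with mismatch steady at 75% of the unrelated level indicates parenthood. Patchier sharing with stretches at 50%, 75% and 100% indicates siblings. Concordant checks will supersede k0, and unresolved links will be modelled under each alternative.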